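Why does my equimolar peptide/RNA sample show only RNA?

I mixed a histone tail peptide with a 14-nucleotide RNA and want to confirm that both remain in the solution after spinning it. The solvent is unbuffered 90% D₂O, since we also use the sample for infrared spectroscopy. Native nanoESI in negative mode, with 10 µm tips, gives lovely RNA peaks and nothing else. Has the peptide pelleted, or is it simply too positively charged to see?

Neither follows from that spectrum. Basic peptides can give strong negative ions from H₂O yet vanish in D₂O, while RNA barely changes. The likely reason is that sodium adducts spread the signal until it sinks into the noise. Desalting does not rule this out.

The key control is the same sample made in H₂O. Ideally, also prepare 10, 25, 50 and 90% D₂O versions, with concentration and tip size unchanged. Acquire both polarities from each tip without retuning, and repeat each condition.

For each component's strongest peak, calculate R = (S/N in H₂O)/(S/N in D₂O) in each polarity. Count the adducts too, which are spaced about 22/z apart, or 21/z where sodium replaces deuterium. If the peptide's R is far higher in negative mode and adduction rises with D₂O, your solvent is hiding it. This has been established for only a few analytes, so your own control matters.

If you must keep the D₂O, use tips of about 1 µm, add ammonium acetate, or try in-source activation around 100 V, depending on your instrument. Activation can break complexes, and you should expect only some signal back. For the actual ratio, use quantitative NMR, because peptide can mask RNA in H₂O.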